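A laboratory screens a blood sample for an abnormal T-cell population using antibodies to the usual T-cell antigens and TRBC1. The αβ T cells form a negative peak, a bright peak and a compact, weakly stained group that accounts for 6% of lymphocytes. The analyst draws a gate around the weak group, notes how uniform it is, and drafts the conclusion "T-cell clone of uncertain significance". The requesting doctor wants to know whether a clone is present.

**1. What would signing this draft get wrong?**

It would assign the patient a clone that nobody has demonstrated. Weakly stained subsets are a common artefact of TRBC1-only panels, and they turn up in benign samples as well as malignant ones. The reasoning is also circular, because cells chosen for similar TRBC1 intensity must look uniform.

**2. What can the laboratory say now?**

It can state that a TRBC1-dim subset makes up 6% of lymphocytes, may be artefactual and is indeterminate for clonality, with further testing recommended. Those events should be counted as neither positive nor negative. A normal report would also overreach, since real clones can stain weakly.

**3. How is the question settled?**

Stain TRBC1 and TRBC2 in one tube. Remove γδ cells and define the population with other antigens, such as CD4, CD5, CD7 and CD8. Collect at least 200 gated events and confirm that background T cells split cleanly in two. Divide TRBC2-positive by TRBC1-positive events. Values outside 0.18 to 5.7 indicate restriction, provided local controls support those limits.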